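A gene engineer naturally assumes that a light-activated RNA editor does nothing in darkness. But when light controls only the recruitment of an intact editing enzyme, that enzyme stays active. Abundant and hyperactive, it edits the reporter with the lamp off.

A cell biologist makes a similar bet on large T, a protein that holds down the damage regulator p53. Under severe, lasting DNA damage, mouse fibroblasts carrying it still induce p53's targets, probably because enough p53 escapes. Each has an "off" state with working machinery inside it.

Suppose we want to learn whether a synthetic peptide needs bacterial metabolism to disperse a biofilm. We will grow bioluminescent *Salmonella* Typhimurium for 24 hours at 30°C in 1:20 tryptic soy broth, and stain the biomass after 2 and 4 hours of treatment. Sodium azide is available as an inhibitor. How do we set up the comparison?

Our argument will also rest on an off state, and whatever keeps working there will look independent of the thing we switched off. Azide is our darkness, and dispersal our reporter. Underdose, and a peptide that needs active bacteria appears to work without them.

No analogy supplies the dose. It is simply a fact about these biofilms that silencing takes about 6% (w/v) for 2 hours, at least thirty times preservative strength. Read luminescence every quarter of an hour across 0.5–10%, and choose the lowest dose giving sustained background. Pretreat, then compare peptide and vehicle, each with and without azide. Expect 6% alone to leave biomass intact. That much can kill you, so use a fume hood for weighing and wash before any acid step. Conclude that the peptide needs active cells if dispersal stops in azide and returns once it is removed.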